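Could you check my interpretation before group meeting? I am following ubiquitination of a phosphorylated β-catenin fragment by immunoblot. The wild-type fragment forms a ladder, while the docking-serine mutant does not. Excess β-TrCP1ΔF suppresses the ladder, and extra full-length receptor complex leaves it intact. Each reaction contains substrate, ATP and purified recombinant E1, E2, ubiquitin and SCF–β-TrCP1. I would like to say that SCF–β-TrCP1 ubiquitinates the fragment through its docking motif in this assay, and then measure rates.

Your interpretation is sound. A serine mutant and ΔF can mislead in cells or lysates, where destroying or covering one motif may also exclude an unknown partner. Their agreement then establishes only motif dependence. Your reactions contain purified components, however, so there is no alternative partner to displace, and SCF–β-TrCP1 is the only E3 present.

Go ahead with the kinetics. Include the routine reactions lacking E3 or ATP, take a time course to find the linear range, and measure initial rates across substrate concentrations at a fixed ligase concentration. Quantify the unmodified band on unsaturated blots, and keep substrate phosphorylation consistent between batches. Your proposed sentence can stand as written.

A later claim about a cellular function would need its own check, ideally by comparing wild type and mutant after knocking out both β-TrCP paralogs and restoring the receptor. Cellular evidence on this issue is limited and differs between labs. Your present conclusion requires no such experiment.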